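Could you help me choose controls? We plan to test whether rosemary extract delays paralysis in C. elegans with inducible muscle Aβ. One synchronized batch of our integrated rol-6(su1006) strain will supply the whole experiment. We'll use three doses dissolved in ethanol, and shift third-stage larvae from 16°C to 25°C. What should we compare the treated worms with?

Compare them with their siblings on ethanol alone, although your marker did make me pause. Anything used to identify a strain can also shift the trait being measured, and so pass for a treatment effect. In this assay, for unknown reasons, Rollers paralyze later than worms carrying the same construct with an intestinal GFP marker, and can look falsely protected beside them.

That mistake requires the groups to have different markers. Yours all come from one strain, so rol-6 is equally present at every dose.

Go ahead with an ordinary vehicle control, keeping the ethanol concentration equal throughout. Score every two hours, with three plates totaling over 100 worms per condition, and compare times to 50% paralysis within each of at least three runs.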